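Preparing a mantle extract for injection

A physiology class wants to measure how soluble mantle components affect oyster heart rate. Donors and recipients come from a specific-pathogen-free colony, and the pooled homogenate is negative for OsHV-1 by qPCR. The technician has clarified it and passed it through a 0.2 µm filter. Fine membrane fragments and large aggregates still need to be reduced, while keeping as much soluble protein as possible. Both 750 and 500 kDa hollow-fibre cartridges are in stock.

Use the 750 kDa cartridge and collect its permeate. Choosing by size becomes unreliable when the feed is rich in infectious OsHV-1, because the few percent that can cross may still be a lethal dose. This extract comes from clean stock and tests negative, so there is no such load to clear. A tighter membrane would probably sacrifice protein for little benefit. Reduce the retained volume tenfold, make the permeate up to the original volume with sterile seawater, measure its protein content and proceed with the usual seawater-injected controls.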